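Tracer injections are meant to sort young mouse cortical neurons by where their axons go. I have been reading how this fails. A small injection into the descending pathway misses the earliest-born neurons, and anyone who assigns every unlabelled cell to the forebrain-projecting class can get the birth order backwards. More generally, a tool credited with reaching everyone leaves some out, and their population loses credit for what they do.

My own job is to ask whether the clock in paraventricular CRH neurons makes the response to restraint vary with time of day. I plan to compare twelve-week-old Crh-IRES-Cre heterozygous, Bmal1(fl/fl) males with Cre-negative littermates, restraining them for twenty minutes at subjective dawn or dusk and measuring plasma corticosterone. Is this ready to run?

Not yet, because I am trusting Cre as those anatomists would trust their tracer. Neurons that it misses could keep time and sustain the response, and I would wrongly dismiss their clock. Unlike an anatomist, I cannot list the missed cells separately, since all contribute to one blood sample.

One copy of this driver can leave BMAL1 in these neurons and the daily corticosterone rhythm intact, probably through incomplete recombination, whereas two copies can remove it. Labs disagree, so I will first co-stain CRH and BMAL1 at both doses, giving intraventricular colchicine 24 hours before perfusion. Intercrossing my Crh(Cre/+); Bmal1(fl/fl) mice will yield a quarter Crh(Cre/Cre) pups, identified by genotyping both Crh alleles. If staining confirms the loss, those will be my knockouts, with Crh(Cre/Cre); Bmal1(+/+) mice restrained alongside them to reveal any effect of the insertion itself.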